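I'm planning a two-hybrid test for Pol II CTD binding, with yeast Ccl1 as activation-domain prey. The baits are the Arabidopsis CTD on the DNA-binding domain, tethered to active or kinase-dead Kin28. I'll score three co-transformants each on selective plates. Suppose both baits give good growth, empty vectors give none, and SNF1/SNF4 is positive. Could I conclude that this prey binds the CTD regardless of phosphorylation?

I start with what growth actually reports, which is that the activation domain has been brought to the promoter through some part of the bait. Each bait here contains the DNA-binding domain, the CTD and Kin28, and the reporter cannot tell me which part the prey has touched.

That matters because Ccl1 is the cyclin partner of Kin28 in the TFIIH kinase module. The two associate directly, with endogenous Tfb3 available to stabilise the complex. A typical kinase-dead substitution disables catalysis while leaving cyclin binding intact. So if I imagine that Ccl1 has no affinity for the CTD at all, I still expect good growth with both baits, no growth with empty vectors and a positive SNF1/SNF4 control. That is exactly the proposed result. The empty vectors address autoactivation, and SNF1/SNF4 shows that the assay works, but neither separates CTD binding from Kin28 binding. Since this is the prey's natural partner, I expect it to be enough to account for the whole signal.

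I also wonder whether the kinase-dead bait is really unphosphorylated. Yeast has its own CTD kinases, including native Kin28, Ctk1 and Bur1, which could modify some repeats. That would weaken a claim of phosphorylation independence, but it is secondary when CTD binding itself has not been shown.

So I would not draw that conclusion. The likeliest reading is that Ccl1 binds the tethered Kin28 in both baits. I would test Ccl1 against active and kinase-dead Kin28 baits lacking the CTD, and against the CTD alone, expecting growth with both Kin28 baits and little or none with the CTD. To address phosphorylation properly, I would compare binding of purified Ccl1 to phosphorylated and unphosphorylated CTD with no Kin28 present.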